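In a buffer containing 10 mM magnesium, the repair enzyme APE1 rapidly cuts DNA where a base is missing. Attach a peptide to that site and cutting almost stops. With little magnesium and slight acidity, however, the modified site is slowly cut too, for reasons still unknown.

More generally, conditions established for one candidate can conceal what another is able to do.

Exercise.

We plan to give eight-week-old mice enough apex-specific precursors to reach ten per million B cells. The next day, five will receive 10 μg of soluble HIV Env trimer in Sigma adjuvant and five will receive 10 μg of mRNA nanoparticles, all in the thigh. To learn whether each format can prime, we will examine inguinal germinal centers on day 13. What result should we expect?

Solution. The design fixes one condition for two materials that need not share an optimum, so the gap between them will partly measure how well that condition fits. The route takes the place of the buffer, mRNA that of the ordinary site, and protein that of the modified site. The resemblance is one of logic, and which format suffers has to be known from experience.

Expect clear recruitment with mRNA and few or no donor cells with protein. Calling the protein inactive would be wrong, because the same dose primes intraperitoneally. Damage to the trimer in muscle is plausible but unproven.

Revise the plan by injecting the protein intraperitoneally, as 10 μg in 100 μL of PBS plus 100 μL of adjuvant. Collect spleens on day 8 for early priming and day 13 for comparison with the mRNA nodes. Keep intramuscular protein as a third group to control for route.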